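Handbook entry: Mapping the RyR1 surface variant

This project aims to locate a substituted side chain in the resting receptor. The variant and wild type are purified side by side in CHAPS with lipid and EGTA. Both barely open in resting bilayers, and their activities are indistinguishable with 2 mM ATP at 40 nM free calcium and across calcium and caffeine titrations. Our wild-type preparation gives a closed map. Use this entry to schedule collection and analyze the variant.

Plan for a closed majority. Resting recordings can mislead when a mutation sensitizes the receptor, because CHAPS with lipid appears to favor opening and can tip a weakened closed state over. The warning sign is much greater activity than wild type under mild stimulation. This variant responds just as wild type does, so the routine procedure applies.

1. Take the closed wild-type map as your forecast. The detergent conditions do not open wild type, and the recordings show no extra sensitivity for them to act on.

2. Keep the detergent, lipid, buffer, grid support and processing the same for both proteins. Otherwise, a difference in handling could be mistaken for an effect of the substitution.

3. Collect and classify a short pilot dataset. This gives the usable particle yield and reveals poor ice or preferred orientation before you commit to a full session.

4. Calculate the number of micrographs as N/(p × f). Here N is the number of particles required, p is usable particles per micrograph, and f is the fraction in the desired state. Only the closed state is wanted, so f should be near one. For example, a target of 120,000 particles at 40 per micrograph would require about 3,000 micrographs.

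5. Collect without adding a modulator. Calmodulin can help populate both states when a project needs them, but here it would only add a variable.

6. Confirm closure from the inner helices and gate radius, because the cytosolic shell alone does not establish the pore state. Then compare the two closed maps around the substituted residue.

7. Report the structure with its preparation conditions. Take any open probabilities from the recordings, since particle fractions describe only the sample on the grid.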